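Black panels around an aquarium can make an anxious-looking zebrafish mutant seem ordinary. With a view of the room, it stays near the bottom, but screened off, it swims like normal fish. The panels possibly take away the very thing that it reacts to.

Pacing a heart every 600 milliseconds can be similarly flattering. Certain areas produce normal voltages at that gentle rate, and reveal their weakness when beats come every 250 milliseconds. In both settings, normal and abnormal look alike until something tests them.

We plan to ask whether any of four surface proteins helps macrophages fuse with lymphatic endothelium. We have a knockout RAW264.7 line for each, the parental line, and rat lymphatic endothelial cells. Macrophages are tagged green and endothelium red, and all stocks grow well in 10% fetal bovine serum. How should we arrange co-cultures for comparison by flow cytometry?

Comparing lines in their accustomed comfort invites the same mistake, because a component seems dispensable when its job is never demanded.

| Subject | Concealing condition | Revealing condition |
|---|---|---|
| Mutant fish | Enclosure | Open room |
| Abnormal heart tissue | Slow beat | Rapid beat |
| Fusion-defective line | Rich medium | Serum-free medium |

In 10% serum, even parental cells scarcely fuse, so a necessary protein could be judged irrelevant. Why serum withdrawal promotes fusion is unsettled, but it lifts parental double-positives to around 30% of red cells, leaving room to detect a loss.

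Seed each line with endothelial cells at 1:2.5 in 5% serum. After overnight attachment and three washes, give them five days in low-glucose DMEM supplemented with 1% BSA and no serum. Check each line's survival, verify hybrids microscopically, and compare every knockout with the serum-free parent.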